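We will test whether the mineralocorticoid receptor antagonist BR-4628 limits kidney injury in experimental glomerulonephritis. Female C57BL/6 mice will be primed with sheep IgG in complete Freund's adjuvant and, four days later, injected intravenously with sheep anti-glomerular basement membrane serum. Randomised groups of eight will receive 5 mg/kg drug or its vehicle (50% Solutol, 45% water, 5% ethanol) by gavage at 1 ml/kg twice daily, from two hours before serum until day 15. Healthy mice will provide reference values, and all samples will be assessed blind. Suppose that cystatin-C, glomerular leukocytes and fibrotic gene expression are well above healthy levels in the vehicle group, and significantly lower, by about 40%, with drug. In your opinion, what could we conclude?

A mouse of roughly 20 g will receive 0.1 mg of drug in 20 µl at each gavage. That small, viscous volume needs a suitable syringe, but even delivery errors of 20% would mainly add scatter or reduce exposure, and could not plausibly create a benefit. Solutol intake is roughly 1 g/kg daily and ethanol intake roughly 80 mg/kg daily, with both matched in the controls. Drug levels might dip between doses, which would likewise understate the attainable effect.

Timing raises the question of whether treatment merely weakens disease induction. Injected antibody binds the glomerular basement membrane within minutes to hours, and a receptor antagonist given two hours earlier has no evident means of reducing that binding by anything like 40%. Priming has a four-day head start, although the response to sheep IgG continues to develop during dosing. Some dampening of that response is possible, but it would be a route to protection and would leave the finding intact. Cystatin-C turns over within hours, so at day 15 it reflects current filtration, and the accompanying falls in leukocytes and fibrotic transcripts argue against a purely haemodynamic change in that marker.

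The supported conclusion is that BR-4628, started just before serum injection, limits kidney injury in this model in female mice, with better-preserved filtration, less glomerular inflammation and lower fibrotic gene expression, the measured markers being about 40% below vehicle levels. This fits a contribution of mineralocorticoid receptor signalling to the injury, while the responsible cell type and efficacy in established disease remain separate questions.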